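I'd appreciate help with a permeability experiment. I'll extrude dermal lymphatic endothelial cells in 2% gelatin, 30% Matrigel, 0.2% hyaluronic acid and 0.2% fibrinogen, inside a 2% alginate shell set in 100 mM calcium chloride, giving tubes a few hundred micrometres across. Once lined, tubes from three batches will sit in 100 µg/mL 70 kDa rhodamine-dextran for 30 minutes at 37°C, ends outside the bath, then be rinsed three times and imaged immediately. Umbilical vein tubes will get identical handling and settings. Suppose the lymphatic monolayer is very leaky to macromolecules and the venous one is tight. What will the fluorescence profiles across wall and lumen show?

Lymphatic tubes should show fluorescence across the wall and into the lumen. Venous tubes should show residual signal in the shell and matrix, dropping sharply at the endothelium to a dark lumen.

Could the gel itself exclude the tracer? A 70 kDa dextran is roughly 12 nm across and flexible, so 2% calcium alginate slows it without stopping it, and the dilute matrix hinders it less. Crossing a wall tens of micrometres thick should take roughly minutes, comfortably within your incubation. Both tube types share that wall, and their ends stay outside the bath, so the luminal difference reflects the monolayers. Rinsing will dim the outer shell most, while immediate imaging preserves the contrast.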